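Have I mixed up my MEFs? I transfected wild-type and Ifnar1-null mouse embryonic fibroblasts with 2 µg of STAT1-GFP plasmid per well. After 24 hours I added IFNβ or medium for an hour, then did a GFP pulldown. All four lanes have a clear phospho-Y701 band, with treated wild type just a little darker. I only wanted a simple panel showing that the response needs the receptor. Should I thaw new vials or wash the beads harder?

Your cells may be exactly what the labels say. High STAT1 expression can itself lead to Y701 phosphorylation, including in Ifnar1-null cells. Type I interferon triggered by plasmid DNA can't explain a band in a true knockout, and harder washing won't help because the phosphate is on your bait.

Repeat those four conditions without transfecting, and blot lysates for endogenous STAT1 phosphorylation. A band confined to treated wild type gives you your panel and argues against a mix-up. Don't substitute the endogenous band from transfected wells, which can also be phosphorylated at rest in wild-type cultures.

If GFP is essential, dilute the plasmid toward endogenous expression, include a GFP-only control, and score both STAT1 species separately in the inputs. Work out phospho/total for each lane, then treated/untreated for each genotype. Look for a dose giving clear wild-type induction, with faint knockout bands and a knockout value near one.

That remedy hasn't been validated, and some labs get clean transient expression for unknown reasons, so keep untreated and knockout lanes in each run.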